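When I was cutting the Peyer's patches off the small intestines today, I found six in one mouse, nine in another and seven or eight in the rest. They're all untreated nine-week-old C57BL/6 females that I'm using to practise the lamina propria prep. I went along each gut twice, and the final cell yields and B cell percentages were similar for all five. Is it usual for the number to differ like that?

Yes, that's entirely normal. C57BL/6 mice typically have around six to ten visible Peyer's patches, and the count varies even between littermates. Small, flat ones are also easy to overlook, but two passes and similar B cell percentages suggest you're removing them consistently. A missed patch would tend to show up as one sample with noticeably more B cells.

A few habits help as you keep practising:

- Remove the patches before opening the gut, while they still bulge from the side opposite the mesentery.
- Keep the tissue wet with cold buffer and use angled light over a dark background to pick out the flat ones.
- Check the last few centimetres of ileum carefully, where patches can sit close together.

There's no need to hunt for a fixed number, so carry on as you are.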